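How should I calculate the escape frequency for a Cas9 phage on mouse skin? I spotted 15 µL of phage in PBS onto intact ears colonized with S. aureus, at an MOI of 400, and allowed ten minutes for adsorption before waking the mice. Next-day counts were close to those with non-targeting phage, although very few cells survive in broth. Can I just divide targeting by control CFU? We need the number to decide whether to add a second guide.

That ratio treats every survivor as an escaper, but yours may never have faced active Cas9. Such a small spot dries in about 15 minutes. Your adsorption period allows DNA entry, but expression and killing take hours and probably stall without water.

Repeat the treatment in hydrogel before adding a guide. Gently combine the same dose in 10 µL with about 40 µL of sterile, water-based gel that is harmless to your phage and strain. Spread it across the colonized area and leave it wet. Give non-targeting and phage-free controls the same gel. Check that the ears remain moist for your broth killing time. If grooming or evaporation prevents this, use more gel or a non-absorbent cover throughout, and harvest the covers too.

Subtract mean log₁₀ CFU for targeting phage from that for non-targeting phage, then retest survivors in broth to see whether they really resist. The support for gel is limited, and better contact could be part of its effect, so run both phages in PBS alongside.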